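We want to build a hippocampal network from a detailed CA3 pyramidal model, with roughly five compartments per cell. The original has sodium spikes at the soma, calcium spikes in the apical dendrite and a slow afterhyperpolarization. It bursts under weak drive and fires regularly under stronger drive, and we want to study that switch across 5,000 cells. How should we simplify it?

Your cell generates spikes in two places, and any simplification must decide how much cable remains between them. Ordinary branch merging leaves less, even after area is corrected. Because the cable governs how each site excites and loads the other, a firing mode can disappear along with it.

I suspect that this would shift or erase your switch, and you might attribute the result to network connectivity. I can't give you the direction for CA3. Shortening removes tonic firing in a Purkinje model, whereas it can remove bursting in neocortical pyramidal models.

I would keep the soma, merge the dendrites into three cylinders, and give back the missing distance through one long, slender connecting compartment with dendritic channels. That works in the Purkinje case, where extra load does not, though the evidence is limited to one hand-tuned model.

Begin near your cell's anatomical separation and vary the length at the axial resistivity you'll actually use. Each time, rescale dendritic capacitance, calcium shell depth and channel and transporter densities by original over reduced dendritic area. Missing bursts can mean too much length or too little, so search both ways. Before building the network, require the same bursting, regular firing and switching current as the original, and compare their synaptic responses.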